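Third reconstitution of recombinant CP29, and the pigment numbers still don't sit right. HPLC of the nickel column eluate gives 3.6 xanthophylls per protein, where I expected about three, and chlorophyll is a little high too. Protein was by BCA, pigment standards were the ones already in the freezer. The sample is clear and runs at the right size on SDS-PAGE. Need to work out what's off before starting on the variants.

My best bet is that the eluate still carries loosely bound pigment. Reconstitution uses a large excess, and some can come through the nickel column in detergent micelles or stuck to the protein. That would raise both numbers, and neither a clear sample nor the right band on SDS-PAGE rules it out.

I'll put the eluate on a 0.1 to 1 M sucrose gradient with 0.06% DDM, spin at about 40,000 rpm in an SW41 for 20 hours at 4 °C, and repeat the analysis on the green monomer band. A yellowish zone above it and a drop towards three xanthophylls would settle it. For a quick check today, I can compare emission spectra excited at 440, 475 and 500 nm. They should overlay when normalised, and a shoulder near 655 to 660 nm means uncoupled chlorophyll b, although free xanthophyll won't show up this way.

The next suspect is the protein value. BCA against BSA can easily be 20% out for a membrane protein, and both imidazole and pigments interfere. Underestimating protein would inflate every pigment equally, so I'll check xanthophyll per chlorophyll in the existing runs. If that matches published recombinant CP29, the protein value becomes the favourite. I'd then repeat the assay after acetone precipitation and redissolving in SDS, with apoprotein quantified at 280 nm as the standard. Amino acid analysis is the fallback.

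The freezer standards come third. If they have degraded and I used their nominal concentrations, the samples will read high. I'll check their purity by HPLC, remeasure their concentrations by absorbance and recalculate. Fitting the spectrum of an 80% acetone extract gives an independent check.

For the variants, I'll make the gradient routine, run wild type alongside each batch, and report pigments per chlorophyll as well as per protein. Recombinant CP29 often has incompletely filled sites, so a clean wild type a little below three would be fine.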